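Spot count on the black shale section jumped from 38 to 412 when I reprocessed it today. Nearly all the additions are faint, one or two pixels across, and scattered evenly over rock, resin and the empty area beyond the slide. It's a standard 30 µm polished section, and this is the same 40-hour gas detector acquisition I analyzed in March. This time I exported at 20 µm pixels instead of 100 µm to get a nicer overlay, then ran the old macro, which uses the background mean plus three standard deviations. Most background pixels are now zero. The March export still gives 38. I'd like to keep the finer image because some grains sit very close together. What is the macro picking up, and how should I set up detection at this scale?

The macro is almost certainly picking up single background counts. Each pixel now collects 25 times fewer, so the mean plus three standard deviations can fall below one count.

Detect spots at 100 µm, then use the 20 µm image for the overlay and for separating neighbors. To detect directly at 20 µm, sum raw counts in a sliding 5 by 5 pixel window and apply a Poisson threshold based on the resin background, or the matrix if that is higher. Start near a probability of one in a million per window, and check that the empty area gives essentially no detections.

Expect roughly 38, plus any resolved pairs. Finer pixels don't improve the detector's resolution, so check very close grains under the microscope.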